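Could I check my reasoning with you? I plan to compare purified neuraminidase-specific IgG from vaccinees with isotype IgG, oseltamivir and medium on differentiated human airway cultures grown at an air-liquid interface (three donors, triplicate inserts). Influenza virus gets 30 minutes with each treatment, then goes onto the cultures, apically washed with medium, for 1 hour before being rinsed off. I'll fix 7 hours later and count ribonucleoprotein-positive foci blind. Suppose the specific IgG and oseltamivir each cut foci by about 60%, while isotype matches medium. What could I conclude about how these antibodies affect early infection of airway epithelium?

If this result misled me, where would the fault lie? I'd look first at the apical wash, which every arm shares. Stripping away the mucin barrier could hide the step where neuraminidase matters. But medium mainly removes loose mucus, leaving membrane-tethered mucins in place. Losing mucus should also shrink the effect rather than create one, and oseltamivir's 60% reduction shows that infection here still depends on the enzyme.

Could I be mistaking reduced spread for reduced entry? Seven hours allows roughly one replication cycle, and the free inhibitors have been rinsed off, so secondary infection should contribute little.

The isotype control also can't reveal whether bound IgG aggregates virions or obstructs neighbouring haemagglutinin. Either could contribute, so matching oseltamivir doesn't prove an identical mechanism, although both would still be real antibody effects on early infection.

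I'd conclude that these antibodies reduce initial infection of differentiated airway epithelium by about 60% under these conditions, acting before their familiar role in blocking progeny release. The likeliest explanation is inhibition of the neuraminidase activity that helps incoming virus get past sialylated decoys to productive receptors. I wouldn't claim to have identified the precise step, or the size of the effect under undisturbed mucus.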